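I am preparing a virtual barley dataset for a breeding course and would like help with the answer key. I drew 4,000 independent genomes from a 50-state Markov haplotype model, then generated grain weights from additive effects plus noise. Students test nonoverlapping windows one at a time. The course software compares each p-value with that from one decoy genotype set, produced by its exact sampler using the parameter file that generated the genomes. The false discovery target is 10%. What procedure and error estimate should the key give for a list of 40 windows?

The key can use the standard procedure and allow for roughly four false windows.

Your decoys are hidden Markov model knockoffs. On real sequence data, such a model only approximates the correlations among variants. With marginal p-values, even 50 states can then let too many false windows through, whether the variants are common or rare. That is the reason to prefer sequential regression knockoffs on real data and to calibrate generator and score as a pair.

Your genomes came from the very model and parameters that the sampler uses. The knockoffs are therefore exact. A null window still absorbs signal from causal neighbors, but its decoy absorbs just as much in distribution, so each is equally likely to win. You have no reason to change generators.

Give the students these steps.

1. Fix the windows before looking at grain weight, and interpret tightly linked variants together.
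2. Generate the knockoff set from the supplied parameter file, without refitting the model or using the trait.
3. Apply one association test, with identical covariates, to both versions of every window, and express each result as −log10(p).
4. Calculate W as the real score minus the knockoff score. Positive values are real wins.
5. For each positive threshold t, let R count windows with W ≥ t and K count those with W ≤ −t. Choose the smallest t giving (1 + K)/max(1, R) ≤ 0.10.
6. Select the windows with W ≥ t, or none if no threshold qualifies. With one knockoff set, a nonempty list needs at least ten windows.
7. Multiply the list length by the target, giving 40 × 0.10 = 4 as a rough count.

Since you know the causal variants, students can also count their actual mistakes. Tell them that one list may exceed 10%, because the guarantee concerns the average across repeated datasets.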